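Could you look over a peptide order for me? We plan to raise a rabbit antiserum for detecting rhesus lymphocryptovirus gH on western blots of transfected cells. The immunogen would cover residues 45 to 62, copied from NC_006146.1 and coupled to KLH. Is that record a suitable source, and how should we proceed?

Yes, use it for this peptide. The choice of record matters when a gH construct spans the area around residue 614. There, NC_006146.1 differs in frame from PX501811, an infectious clone of the same strain, and the RefSeq protein is reported to express poorly from mammalian constructs. Your peptide ends about 550 residues earlier and will be made chemically, so that discrepancy gives you no reason to redesign it.

Proceed as you would for any peptide antiserum. Check that the stretch is reasonably soluble, lacks a predicted glycosylation site, and has no close match among the proteins of your host cells. Choose a coupling chemistry that attaches it to KLH at one end, and reserve some free peptide for titration and competition. Collect preimmune serum, follow the supplier's standard schedule, and affinity purify the antibody against the peptide. Validate it on lysate known to contain gH, with untransfected cells as the negative control.

Once the routine design checks pass, order residues 45 to 62 from the reference as planned.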